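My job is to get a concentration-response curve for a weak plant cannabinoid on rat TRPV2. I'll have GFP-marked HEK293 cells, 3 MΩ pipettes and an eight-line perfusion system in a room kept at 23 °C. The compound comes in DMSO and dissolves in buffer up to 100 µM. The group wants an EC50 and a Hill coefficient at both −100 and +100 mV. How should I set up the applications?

I'm being asked for equilibrium numbers from a weak stimulus with a hard upper limit. That sets two requirements: the signal must be large enough to measure, and it must stop changing while the preparation lasts. Meeting the first says little about the second, and points collected on the way up reflect waiting time as well as dose.

Here I can't add more cannabinoid, and a seal only lasts so long. My first instinct is to sensitize the channels with heat and then record at room temperature. But primed rat TRPV2 can still be far from a plateau after minutes with such an agonist. I'd underestimate the currents, and both fitted numbers would partly describe my valve timing.

So I'll prime and also record warm. Why the combination works is unknown, and the evidence comes from one agonist, so I must see the plateaus for myself.

I'll use calcium-free solutions, with 5 mM EGTA outside and 10 mM inside. Holding at −70 mV without agonist, I'll ramp once to about 60 °C at 5 °C/s, looking for a steep inward current near 55 °C. Then I'll keep the perfusate at a subthreshold 42 °C, start voltage ramps and take a baseline to subtract. I'll apply 10, 30, 60 and 100 µM, each until the trace is flat, and fit the two voltages separately. Each cell gets its own coverslip, and each EC50 will be labelled as apparent, for heat-primed channels at 42 °C.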